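Dear student,

A hasty reader takes a cluster of confident variant calls in maize for real diversity. Yet reads from DNA missing in the reference genome have no correct home, so the aligner puts them on similar repeats, where their differences are reported as variants. More sequencing can make this worse.

Likewise, when pooled cells are identified by sample tags, some programs declare any cell with two tags to be a pair. Deep sequencing can make them reject more good single cells, possibly because trace contamination starts to register. In both cases, whatever doesn't fit becomes a finding, and ordinary material offers many chances for a misfit.

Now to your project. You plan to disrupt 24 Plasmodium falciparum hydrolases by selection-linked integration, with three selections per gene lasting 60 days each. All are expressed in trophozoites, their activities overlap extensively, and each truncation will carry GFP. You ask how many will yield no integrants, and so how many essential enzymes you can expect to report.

Your misfit is the empty dish. When most subjects are ordinary, even occasional errors among them can outnumber true exceptions. Dispensable genes are your ordinary reads or single cells, and an awkward construct or locus supplies the error. Repeating the selection doesn't add errors as depth can, but it does reproduce the same obstacle.

Expect about one dispensable gene in six to resist, though that figure rests on one family. If two of your enzymes are essential, you will see five or six failures, most of them misleading.

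So please record each as "Undetermined (no integrants recovered)" and leave it out of your essential count. Search for verified knockouts, then test the remainder by DiCre excision of the catalytic region. Confirm excision by PCR, and protein loss where detectable, and compare growth with mock-treated parasites over about four cycles. Write "Essential" only when verified inactivation stops proliferation.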